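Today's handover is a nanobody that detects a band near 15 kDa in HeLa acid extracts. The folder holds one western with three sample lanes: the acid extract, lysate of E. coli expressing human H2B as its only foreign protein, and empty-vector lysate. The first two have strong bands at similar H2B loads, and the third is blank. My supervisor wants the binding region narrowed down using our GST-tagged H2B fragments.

The standard move is to blot fragments of one protein, and its weakness is the assumption that one chain is enough for binding. In an extract, H2A and H2B run close together and can apparently pair up again on the membrane. A nanobody needing that dimer would give a tidy band yet miss every H2B fragment. With only the HeLa lane to go on, I would compare natural pairs with single histones, then check any partner requirement by overlay and ELISA.

However, the bacterial lane already answers this. E. coli has no core histones of its own, so that H2B had no H2A to meet, and it reacted strongly anyway. The blank vector lane excludes a bacterial protein. H2B suffices.

I will map as requested, loading equal molar amounts of the fusions, with full-length H2B as the positive control and GST alone as the negative. Anti-GST on a duplicate blot will show that every fusion transferred. The stretch shared by the reactive fragments will be my candidate binding region.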